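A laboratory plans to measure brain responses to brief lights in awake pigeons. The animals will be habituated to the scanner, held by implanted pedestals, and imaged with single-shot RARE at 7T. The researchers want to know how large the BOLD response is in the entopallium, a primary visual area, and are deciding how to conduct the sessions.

**1. Why might showing lights and forbidding drinking fall short?**

Habituated pigeons can sit with closed eyes, apparently dozing, although the cost to the signal is unsettled. The ban also buys little image quality. In this preparation, head motion and temporal signal-to-noise are about the same during drinking as at rest.

**2. What should the researchers do if light-only video shows dozing?**

If a combined response meets their aim, they should try water, with ethical approval to withhold it the previous night. Leaving the lower jaw free, they offer 0.2 ml for 1 s during each 2 s light, followed by 28 s of darkness. They verify that the eyes stay open and add water-only trials to look for water's own signal. Of five 30-trial runs, the first locates the responsive entopallium and the other four measure it. They can expect roughly 1%, peaking about 5 s after onset.

**3. Can they call that response purely visual?**

No. Regression cannot divide events that always occur together, and neither jaw logging nor choosing visual tissue guarantees freedom from reward effects. They should report a response to light plus water.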